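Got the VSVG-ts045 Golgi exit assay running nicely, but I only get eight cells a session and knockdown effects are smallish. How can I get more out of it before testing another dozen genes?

I'd move the screening to a fixed-cell plate assay and save the movies for hits. Measuring surface arrival gives you hundreds of cells per condition, with all twelve genes side by side.

Use a glass-bottomed 96-well plate for each time point. After the overnight hold at 40°C, shift to 32°C with 100 µg/ml cycloheximide and fix at 0, 30, 60 and 120 minutes. Stain without permeabilising, using an antibody to the VSVG ectodomain, image at 20x, and calculate surface signal over total GFP per cell. Flow cytometry also works if you lack automated imaging. Pilot the timing first, since small delays show best when controls are about halfway to plateau.

Surface arrival also reflects ER export, so confirm hits by collecting cargo in the Golgi for two hours at 20°C before release. For those movies, ten to fifteen stage positions at 40x every two minutes should multiply your yield.

To enlarge the effects, check for at least 80% knockdown at 72 hours, consider depleting paralogues together, and analyse a fixed, modest expression range, since very bright cells can saturate export. Include non-targeting siRNA and a positive control such as kinase-dead PKD.

If your genes include trans-Golgi sorting factors such as AP-1 or BIG1/2, microtubule-dependent tubules can hide a defect by draining apparently unsorted cargo. Add wells with 10 µM nocodazole from four hours before release onwards, and look for a larger delay relative to equally treated controls. This may not hold for VSVG or other factors, so pilot it with AP-1 siRNA, checking that controls still export.

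Run three independent experiments, treat those as your replicates, and confirm hits with a second siRNA. Keep plates on a warmed block during handling, because brief cooling lets VSVG escape the ER early.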